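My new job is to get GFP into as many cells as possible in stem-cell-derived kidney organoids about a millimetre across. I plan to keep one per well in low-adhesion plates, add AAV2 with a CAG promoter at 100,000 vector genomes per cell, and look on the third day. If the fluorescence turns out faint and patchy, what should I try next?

My instinct would be to grow smaller organoids, but that would mean altering the tissue to suit a vehicle picked by habit. A standard vehicle needn't enter every kind of cell well. When it doesn't, the weak signal is easily pinned on something more visible, such as the thickness of the sample.

Here the habit is AAV2. It reaches only about a tenth of human renal epithelial cells at this dose even in a flat layer, where there is nothing to penetrate. I could spend weeks shrinking organoids and still have dim ones.

So the capsid gets changed first, to AAV6. On the limited evidence available, it labels over nine in ten monolayer cells and lights up most of an organoid, possibly because it uses different receptors. I'll count a dissociated sibling, then give intact organoids the same cassette in AAV6 or AAV2 at 100,000 genomes per cell, leaving some untreated. At 72 hours I'll measure the positive share of live single cells and cut sections, since a bright rim can hide a dark centre. Size becomes worth pursuing if the centre stays dark with AAV6.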